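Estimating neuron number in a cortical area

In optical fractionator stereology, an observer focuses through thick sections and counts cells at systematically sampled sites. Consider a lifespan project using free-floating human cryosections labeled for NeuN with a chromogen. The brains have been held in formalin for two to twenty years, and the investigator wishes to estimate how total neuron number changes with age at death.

Unbiased sampling cannot recover neurons that the antibody leaves invisible. The first task is therefore to demonstrate staining in tissue stored as long as the oldest specimen. Reputation and clonality are poor substitutes. Of two Abcam monoclonals, rabbit ab177487 suits tissue fixed for about a year but may be nearly blank from five, while mouse ab104224 can label cortex after two decades.

Test ab104224 on the longest- and shortest-fixed brains. After 20 minutes of heat retrieval in pH 6.0 citrate, followed by quenching, permeabilization and blocking, incubate at 1:5,000 for 18 hours at room temperature. Use avidin-biotin detection with one nickel-DAB development time. Require labeled nuclei throughout the gray matter and through the counting depth. Where they are missing, confirm neurons with cresyl violet and try another antibody.

Next, balance fixation duration across ages, or fit count = a + b × age + c × fixation years. Treat companion stains individually, since NeuN, Nissl and Iba1 weaken with storage whereas GFAP may intensify. These patterns rest on limited evidence and vary among laboratories, so verify them in each collection.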